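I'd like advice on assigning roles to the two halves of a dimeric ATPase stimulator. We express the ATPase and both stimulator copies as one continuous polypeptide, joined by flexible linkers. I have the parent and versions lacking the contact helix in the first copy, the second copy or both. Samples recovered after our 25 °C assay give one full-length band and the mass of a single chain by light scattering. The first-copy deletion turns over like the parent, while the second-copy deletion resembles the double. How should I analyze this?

You can compare the rates directly. A normal-looking deletion becomes suspect when one subunit is a separate chain. Weakening a contact with the partner can then let that chain leave, pair into wild-type dimers and possibly supply the missing activity in trans. Your two copies and the ATPase share one polypeptide, which is still full length and monomeric after the reaction. There is no loose subunit to make such dimers, so the ordinary analysis applies.

1. Measure the concentration of all four proteins in the same way, because a concentration error passes straight into the turnover number.
2. Assay them side by side with identical ATP, magnesium and buffer. Include a blank without protein, and the ATPase alone to show basal turnover.
3. Fit the linear part of each progress curve, subtract the blank and divide by the protein concentration.
4. Calculate the helix-dependent activity retained by each single mutant as (mutant rate − double-deletion rate)/(parent rate − double-deletion rate). The double deletion is the appropriate baseline because it preserves any stimulation that does not need the helices.
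5. Repeat with independent preparations, calculate the fraction for each set, and report the mean with a confidence interval. The interval shows how large a contribution from the first helix you could have missed.
6. Make the assignment from both single mutants. A fraction near one means that the remaining helix suffices, and a fraction near zero means that the deleted helix is required.

If replication bears out your pattern, conclude that the second copy's helix supplies the helix-dependent stimulation and that the first copy's helix is dispensable for it. State the conclusion for ATP turnover in this linked construct under your assay conditions. You need no further purification or rescue experiment to support that reading.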